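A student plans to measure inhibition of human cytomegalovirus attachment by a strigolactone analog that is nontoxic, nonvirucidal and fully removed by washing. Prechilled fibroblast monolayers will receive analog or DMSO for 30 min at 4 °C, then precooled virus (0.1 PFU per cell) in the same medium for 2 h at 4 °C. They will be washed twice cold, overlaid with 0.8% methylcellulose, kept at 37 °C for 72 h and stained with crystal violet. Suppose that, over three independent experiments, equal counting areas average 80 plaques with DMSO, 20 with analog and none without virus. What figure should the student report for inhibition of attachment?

Each plaque records a virion that stayed through the cold washes and then entered, replicated and spread after warming, so it is worth asking what else could remove three quarters of them.

One possibility is that virus enters during the 2 h incubation, mixing an entry effect into the result. However, cytomegalovirus binds at 4 °C while membrane fusion and endocytosis are essentially arrested, and both cells and virus are prechilled. To explain this drop, most of the control plaques would have to come from virus that entered in the cold. Any small leak would fall far short of that.

The other possibility is an effect on the virions themselves or on later infection. The analog is nonvirucidal, nontoxic and gone before warming, which leaves little room for either. If it did nothing to attachment, both monolayers would carry the same bound virus into the warm incubation and should give about 80 plaques. The empty virus-free wells also argue against ordinary monolayer gaps being counted as plaques.

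Your student should report 75% inhibition of attachment relative to DMSO, calculated as 100 × (1 − 20/80), at the concentration tested, and state that it was measured by plaque formation after binding at 4 °C.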